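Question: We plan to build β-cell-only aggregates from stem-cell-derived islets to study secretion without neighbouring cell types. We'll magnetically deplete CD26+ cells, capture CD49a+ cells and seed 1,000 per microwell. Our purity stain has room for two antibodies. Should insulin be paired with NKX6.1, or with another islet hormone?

Best answer: Your "β-cell-only" rests on a surface-marker rule, and such rules can admit cell types that nobody examined when they were devised. In mouse skin, a gene-deletion tool supposedly specific to vessel lining also acts in nerve sheaths, so vessels can get undeserved credit.

Your aggregates could likewise contain the very neighbours you meant to remove. With this sort, somatostatin-producing δ cells can follow β cells, possibly by sharing CD49a, and somatostatin restrains insulin release.

Choose a hormone, specifically somatostatin, since NKX6.1 would leave δ cells unidentified. They can make up about a sixth of the fraction, but labs' results are mixed, so measure yours. Plate sparsely, stain for insulin and somatostatin with DAPI, and score several hundred cells. If somatostatin-only cells are common, call the aggregates β-enriched with δ cells.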